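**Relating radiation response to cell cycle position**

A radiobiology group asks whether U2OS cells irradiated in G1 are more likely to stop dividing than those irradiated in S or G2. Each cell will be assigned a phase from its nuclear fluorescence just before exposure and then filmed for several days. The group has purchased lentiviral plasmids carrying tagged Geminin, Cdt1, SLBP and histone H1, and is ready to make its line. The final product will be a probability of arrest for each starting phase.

Arrest can be attributed to radiation only if the cells would otherwise have divided. Using the plasmids unchanged and collecting the brightest cells undermines this twice. Stable H1-Maroon1 can itself reduce U2OS proliferation. In addition, cells with the strongest Cdt1 and SLBP are often already quiescent or senescent, and calling them G1 inflates the arrest scored for that phase.

1. Eliminate H1-Maroon1 before packaging, since the other reporters suffice for phase assignment. Check the map, digest the SLBP plasmid with EcoRI, gel-purify, religate and sequence the join.
2. Insert SV40-driven resistance cassettes at the MluI sites, using neomycin for SLBP and hygromycin for Geminin/Cdt1.
3. Package the plasmids individually and apply both preparations. Select for four to seven days, beginning around 200 µg/mL G418 and 150 µg/mL hygromycin, subject to kill curves.
4. Sort unsynchronized cells 48 hours or more after passage. Follow the cycling trajectory on a Geminin-SLBP plot colored by Cdt1. Geminin is low in G1, intermediate in S and highest in G2.
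5. Exclude Geminin-low cells at the top of both other channels, during sorting and again when assigning starting phases. Place the cutoff using a stained sister culture, where these cells have low Ki67, high p21 and large nuclei.
6. Bank early passages, and return to thawed, re-sorted stock within a month.
7. Detect nuclei in the merged three-color image, subtract perinuclear background and review divisions manually. A missed cytokinesis could be scored as arrest.
8. For each phase, calculate the fraction of cells that remain undivided through a fixed window longer than a normal cycle. Subtract the corresponding fraction in sham-irradiated cultures.

Support for the histone effect is narrow, and its size is uncertain. Before irradiating, confirm that the line grows like its parent, that its gates agree with DNA content and that untreated G1 cells divide in a full-length movie.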